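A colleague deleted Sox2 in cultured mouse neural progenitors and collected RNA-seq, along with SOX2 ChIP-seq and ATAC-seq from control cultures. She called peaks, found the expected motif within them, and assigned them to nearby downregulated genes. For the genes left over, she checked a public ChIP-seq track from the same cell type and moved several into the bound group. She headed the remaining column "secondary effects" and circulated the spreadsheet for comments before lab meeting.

Consulting another track was sensible, but that heading claims too much. Conventional ChIP can miss SOX2 sites, mainly in closed chromatin, and both datasets may fail at the same places. Searching for motifs only inside peaks could never expose this.

She should rescan all responsive promoters, including sequence just beyond the start site. Genes with a proximal motif and no peak belong under "possibly direct, binding unconfirmed." Those with neither can go under "likely indirect." Since short motifs are common, known SOX2 pathways deserve first attention.

Important candidates then need a test free of crosslinking and antibodies. She could edit the motif and measure expression. Alternatively, she could map UV-induced pyrimidine dimers by targeted CPD-seq in cells and naked DNA, normalize by total dipyrimidine reads, and seek differences at motifs that vanish in the knockout. Weak footprints may still escape detection.

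Whether missed sites in closed chromatin regulate genes is largely untested, so occupancy alone will not settle function. Her ATAC-seq can show whether independently mapped sites that ChIP misses are less accessible than those it finds.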